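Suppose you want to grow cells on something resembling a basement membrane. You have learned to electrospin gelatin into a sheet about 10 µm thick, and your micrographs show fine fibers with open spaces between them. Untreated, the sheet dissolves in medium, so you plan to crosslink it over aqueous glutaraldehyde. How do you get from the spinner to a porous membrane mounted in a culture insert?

That vapor is humid enough to fuse bare gelatin fibers, even in a frame. So first spin about 175 µm of polyvinylpyrrolidone, or PVP, and spin your gelatin on top. In a hood, enclose both over 25% glutaraldehyde for 90 minutes. The PVP collapses into a film. You might expect it to flood the pores, yet the gelatin keeps its shape and diameter, apparently because the PVP takes up moisture. Mount the stack dry, dissolve the backing, then quench and wash. The evidence is thin, so image an unbacked control alongside.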